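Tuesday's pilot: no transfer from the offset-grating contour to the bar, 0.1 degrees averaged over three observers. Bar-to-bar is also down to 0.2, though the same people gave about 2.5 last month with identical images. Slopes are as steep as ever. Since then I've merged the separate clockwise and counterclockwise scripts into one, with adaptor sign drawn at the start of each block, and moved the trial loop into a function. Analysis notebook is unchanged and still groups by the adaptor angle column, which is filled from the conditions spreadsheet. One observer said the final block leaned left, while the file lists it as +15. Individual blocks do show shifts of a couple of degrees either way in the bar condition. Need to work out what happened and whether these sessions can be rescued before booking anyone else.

Most likely the merged script draws its own adaptor sign while logging the spreadsheet's angle. Opposite aftereffects then cancel in the average, which fits the surviving block shifts and the observer's report. The sessions are probably recoverable.

1. Check this first by running a few blocks and printing the orientation sent to the stimulus beside the logged value. Also confirm that positive means clockwise.
2. If those agree, check whether the new function uses a stale angle or flips the response coding between blocks.
3. Back up the files, then look for the true signs in an extra column, the runtime log or saved stimulus objects. A recorded seed also works if you replay the same sequence of random calls.
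4. Relabel and rerun the notebook. Bar-to-bar should return to about 2.5 degrees, and that observer's final block should become negative.

Don't infer signs from the shifts themselves, because that manufactures an aftereffect out of noise. Without an independent record, rerun the sessions. Tuesday's 0.1 says nothing about transfer until the labels are fixed. If it stays near zero afterwards and your bar is on plain gray, the change of background may be hiding transfer. Try a black bar on the same grating with the offsets removed, its lines midway between the adaptor's, and give that display its own baseline.

Before booking anyone, compute one signed angle, use it for both drawing and saving, and run one bar-to-bar block of each sign on yourself.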